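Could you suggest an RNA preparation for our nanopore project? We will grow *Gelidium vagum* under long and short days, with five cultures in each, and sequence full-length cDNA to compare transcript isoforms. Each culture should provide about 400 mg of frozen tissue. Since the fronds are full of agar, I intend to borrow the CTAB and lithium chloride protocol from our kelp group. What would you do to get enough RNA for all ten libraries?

I would use phenol-free guanidine lysis and a silica column. In *G. vagum*, CTAB with lithium chloride forfeits about three quarters of the yield or more and leaves the RNA less intact. Broken transcripts cannot give you full-length reads.

The standard RNeasy Plant Mini kit will do. For a homemade equivalent:

1. Vortex 150–200 mg of frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA.
2. Spin for five minutes at 15,000 × g.
3. Combine the supernatant with an equal volume of absolute ethanol and load a silica RNA column.
4. Wash with 400 µL of 3 M sodium acetate, then twice with 500 µL of 70% ethanol.
5. Spin dry, elute in 20 µL of water and treat with DNase.

Is success certain? No. The advantage is established in your species, but its cause is unsettled, and material from another site or season may differ. Check a spare sample against your library kit's input and integrity requirements, and if it passes, put all ten through columns.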